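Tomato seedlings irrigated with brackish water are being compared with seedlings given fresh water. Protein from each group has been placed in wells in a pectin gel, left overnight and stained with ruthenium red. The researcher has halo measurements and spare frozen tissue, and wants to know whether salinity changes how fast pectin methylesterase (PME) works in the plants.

Halo size reflects enzyme amount multiplied by activity per molecule. The plant determines the amount, but after extraction the gel supplies the ions that govern activity. A shared gel therefore hides any stimulation that needs salt present.

It follows that you must hold the extract constant and vary the gel. Extract with 500 mM KCl instead of NaCl, then compare equal aliquots on gels with and without 100 mM added NaCl.

Larger halos would show only that tomato PME can be stimulated. To check the plants themselves, compare both groups' wall pectin using 2F4, an antibody that detects de-esterification.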